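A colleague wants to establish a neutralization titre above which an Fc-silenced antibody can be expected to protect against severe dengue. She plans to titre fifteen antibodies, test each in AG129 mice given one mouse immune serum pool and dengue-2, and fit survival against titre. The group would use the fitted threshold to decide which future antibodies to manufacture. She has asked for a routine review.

Most people would fit one curve and reject everything below its threshold. That curve would describe protection against this pool at this dose. In such mice, some Fc-silenced antibodies fail against one mouse serum and still protect against at least one human serum, against which even a weak neutralizer works. Her threshold could therefore exclude useful antibodies for years.

She should add a second predictor and a second serum, as follows.

First, she should titrate the pool and two or three human sera on K562 cells, preferably all against the same serotype and not dengue-2. Virus at MOI 0.1 is incubated with each serum at peak enhancement for 30–45 minutes at 37°C, then for another 30–45 minutes with twofold antibody dilutions from 2,000 ng/mL. Cells are infected, washed after 2 hours and read at 48 hours. Infection under about half the serum-only value at 1,000 ng/mL is a preliminary sign of protection.

Second, any antibody facing exclusion should be tested at that concentration at each peak and threefold either side, with strong and nonbinding comparators. It stays if it passes anywhere the nonbinder fails. It drops in priority if it never passes while the strong comparator does.

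Third, she should measure protection under both sera. A usable schedule is 25 µL of mouse dengue-1-immune or 200 µL of human dengue-4-immune serum intraperitoneally, 10^5 PFU of D2S10 intravenously a day later, and 20 µg of antibody intravenously a day after that. Nonimmune-serum and nonbinding-antibody controls are needed.

Fourth, she should relate survival to titre and to suppression separately for each serum. A gap between curves would not demonstrate a species effect, because the challenges may differ in severity.

I recommend replacing the single threshold with a ranking on both measures. The group should manufacture antibodies that protect under both sera and bank those that protect under one.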